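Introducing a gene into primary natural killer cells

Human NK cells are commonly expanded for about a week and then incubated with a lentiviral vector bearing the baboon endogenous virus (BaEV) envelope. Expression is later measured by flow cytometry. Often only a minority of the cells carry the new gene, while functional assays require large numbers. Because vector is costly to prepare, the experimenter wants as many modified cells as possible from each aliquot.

Thicken the transduction mixture with methylcellulose to a final viscosity of about 3 centipoise (cP), measured at 37°C. Incubate for 24 hours, then wash. Ordinary medium, near 0.8 cP, lies well below the optimum, and adding vector to it brings diminishing returns. Unless transduction is already near saturation, expect roughly a five- to eightfold gain without evident toxicity. Further thickening reduces the benefit, and commercial enhancers contribute nothing extra. The envelope's receptor apparently must be plentiful, so VSV-G vectors gain little in NK cells. Evidence remains limited, so include an unthickened control for each donor.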